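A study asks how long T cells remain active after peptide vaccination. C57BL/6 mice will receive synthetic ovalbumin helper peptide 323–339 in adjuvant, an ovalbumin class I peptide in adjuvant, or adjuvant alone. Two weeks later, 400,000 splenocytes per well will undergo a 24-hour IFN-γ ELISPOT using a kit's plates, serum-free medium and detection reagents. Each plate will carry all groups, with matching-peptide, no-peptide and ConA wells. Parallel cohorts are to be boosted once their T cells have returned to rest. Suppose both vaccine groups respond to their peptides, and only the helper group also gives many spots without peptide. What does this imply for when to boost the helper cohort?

A spot tells me that a cell secreted IFN-γ during 24 hours in the well. I am tempted to read spots without peptide as helper cells still active from the mouse, which would mean delaying the boost. But resting memory cells can also respond within that time if they meet antigen, and omitting peptide only means that I added none myself.

Could it be general background? Lingering adjuvant inflammation should appear in the adjuvant-only mice, and a mitogenic medium or faulty detection reagent should affect every group. All groups share each plate, so plate variation does not explain it either. The effect depends on helper priming.

Continued activity is plausible, perhaps sustained by an adjuvant depot and peptide-bearing cells carried over from the spleen. Yet I would get the same pattern if the wells contained ovalbumin. Splenic antigen-presenting cells readily process the soluble protein onto class II, yielding the 323–339 epitope, whereas cross-presentation on class I is much less efficient. The helper group would respond, the class I group could stay quiet, and the adjuvant group would have no primed cells to react.

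Is there a possible source? Serum-free does not mean protein-free, and kit plates may carry blockers or stabilizers. I do not know that this kit contains egg protein, so that part is a guess. Still, none of my controls excludes it, because every well shares the plate chemistry and medium. The consequence is serious, too: antigen in the kit would keep producing spots for as long as memory lasted, and I would be waiting for a return to rest that the assay could never show.

So these spots do not yet tell me when to boost. I would run the same helper splenocytes, with and without peptide, in the kit and on self-coated plates using blocker and medium known to be free of ovalbumin. If the no-peptide spots vanish there while the peptide response remains, they give no reason to delay. If they persist, ongoing activity is the likely reading, and I would wait for it to subside.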